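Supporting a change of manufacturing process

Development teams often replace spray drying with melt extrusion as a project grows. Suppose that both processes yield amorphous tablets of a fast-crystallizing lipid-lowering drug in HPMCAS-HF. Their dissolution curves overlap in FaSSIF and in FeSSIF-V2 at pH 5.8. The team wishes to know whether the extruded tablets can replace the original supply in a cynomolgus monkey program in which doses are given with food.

Agreement at pH 5.8 shows that the products match where their polymer can dissolve. The fed cynomolgus intestine, however, reportedly ranges from about pH 5 to 6. Toward the lower end, HPMCAS-HF takes up water but scarcely dissolves, leaving the drug time to crystallize within it. Either product, or both, could fail there without any sign in the standard test.

The essential comparison therefore uses four versions of FeSSIF-V2 that differ only in pH: 5.0, 5.5, 5.8 and 6.0. Test both products and a crystalline formulation in triplicate in each, retaining FaSSIF as the fasted reference. Determine the crystalline solubility, Cs, for each medium, and convert concentrations to the supersaturation ratio S = C/Cs. Each vessel should contain enough drug to reach at least S = 2.

Use whole tablets and follow them for about five hours at 75 rpm, as 150 rpm may erase differences in gelling and disintegration. In a separate series, precede the intestinal stage with gastric medium, where crystals can form within an hour. Analyze the remaining solids by powder diffraction or microscopy to separate slow release from crystallization.

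Interpretation turns on the two acidic media. A product that never rises appreciably above S = 1 there, while the crystalline reference is steady across pH, may give lower AUC and Cmax with food and a much later, more erratic peak. A crystalline residue makes the concern stronger, and rescue in the distal intestine cannot be assumed. Matching supersaturation at all four values supports the substitution.

Experience with this screen is narrow, and it cannot quantify an exposure difference. Nor does a warning necessarily carry over to dogs or humans. Verify the decision in a fed/fasted crossover containing the crystalline reference, with sampling between 8 and 24 hours and onward to 48. A lag greatly exceeding the reference's points to the formulation.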